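A hasty reader might decide that a cysteine cannot help hold an enzyme's iron-sulfur cluster if the enzyme works without it. But losing one of three attachments may only loosen the site, which probably refills when supplied with excess iron and sulfur.

Something presumed disabled can thus contribute substantially when driven hard.

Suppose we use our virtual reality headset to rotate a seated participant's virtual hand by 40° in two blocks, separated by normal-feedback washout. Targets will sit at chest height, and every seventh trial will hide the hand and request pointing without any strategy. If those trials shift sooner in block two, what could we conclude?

Like the single substitution, our request may weaken what it should abolish. The hard driving comes from the large aim recalled early in block two. With screen cursors, leftover aiming probably explains why such probes can show savings despite unchanged or reduced implicit adaptation. The headset result would be ambiguous until checked as follows.

1. Repeat without interleaved probes, clamping the virtual hand 15° off target. Tell participants to ignore it and point straight.
2. End each block with ten no-feedback cycles.
3. Wash out by reversing the clamp until pointing settles near baseline, then give at least thirty normal-feedback cycles.
4. Since this feedback can suppress adaptation, compare weaker relearning with a first-exposure group given matched practice.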